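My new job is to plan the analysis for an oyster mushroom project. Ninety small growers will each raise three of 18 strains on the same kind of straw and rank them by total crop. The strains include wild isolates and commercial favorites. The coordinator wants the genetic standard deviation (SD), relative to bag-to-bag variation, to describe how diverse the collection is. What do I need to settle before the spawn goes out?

I start with replication: 90 × 3 ÷ 18 gives 15 growers per strain. With wild and commercial strains together, genetic SD could easily be double the residual SD.

That combination matters. My default would be to get strain means from the ranks, then weight them by precision to estimate their spread. But at ratios from about two upward, thin replication tends to make that spread too small, however convincing the order looks. A strain that wins nearly everywhere gets a huge variance and hardly any weight, which may well be how the spread gets trimmed.

The bias is known for simulated crop trials in one environment, with 20 varieties, three per farm and a normal trait. My layout is close, but growing rooms differ and mushroom yields might be skewed, so I need to check my own case.

I'll take the real allocation and generate yields from strain effects, grower effects and residual noise with SD 1. I'll try genetic SDs of 1, 2, 3 and 5, deliberately reaching past my best guess, with 40 runs apiece. I'll add a version with skewed noise. Each run gets analyzed as raw yields and again as ranks within growers. Then I'll put both estimates in residual SD units, set them against the truth and count the fits that fail.

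If both come back about right with few failures, I can keep the plan. If neither does, I have to reconsider the allocation and my analysis. If only the ranks sag or keep failing, I'll know they are inadequate at this size, without knowing why. Trading Thurstonian for Plackett-Luce is no escape, as both have the shortfall.

Could we simply recruit more? The crop guidance of about 30 replicates below a ratio of two would mean 180 growers. Above two, I might need over 100 replicates, or more than 600 growers. Reporting only the order wouldn't answer the coordinator's question, and mushrooms are easy to weigh. I'll run the simulation first, and unless the ranks pass, I'll ask for the weight of every flush.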